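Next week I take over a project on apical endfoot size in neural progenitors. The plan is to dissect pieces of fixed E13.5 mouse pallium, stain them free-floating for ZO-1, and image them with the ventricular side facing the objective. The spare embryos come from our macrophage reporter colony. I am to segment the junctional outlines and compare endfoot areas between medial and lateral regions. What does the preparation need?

I should use the free-floating stain as planned. Bare pallial pieces become unreliable when the aim is to count or locate ventricular surface macrophages, because some regions end up almost empty of them. That work would need thick slices from whole-fixed embryos, stained within agarose. My areas come from ZO-1 junctions in the epithelium itself, and no macrophage count or position enters the calculation. I will mount the pieces without squashing them, exclude torn or folded fields, and segment the intact outlines.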